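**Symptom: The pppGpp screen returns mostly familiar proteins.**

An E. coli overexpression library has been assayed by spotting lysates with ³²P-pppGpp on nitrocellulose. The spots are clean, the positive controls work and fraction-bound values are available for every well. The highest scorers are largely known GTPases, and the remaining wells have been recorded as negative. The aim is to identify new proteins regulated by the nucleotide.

**Possible cause:** Proteins that accept both GTP and pppGpp may be raising the background and spread, leaving selective binders below threshold. Competition tests confined to existing hits cannot reveal them.

**Remedy:** Repeat the entire library, including the negatives, with unlabeled GTP.

1. Try 100 µM GTP on empty vector, a GTPase and a known selective binder. Titrate if it fails to lower the first two while preserving the third's separation.
2. Complete the GTP pass before using lysate for replicates.
3. Within each plate and condition, subtract the mean fraction bound from each well and divide by the standard deviation. Exclude added controls from both statistics.
4. Accept scores above 2.5 from either pass. Demanding both loses newly exposed binders and real targets that share a site with GTP.
5. Review raw fractions, because reduced scatter can lift a score, and verify candidates using purified protein and unlabeled competitors.

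**Limits:** Support for this remedy is thin, and lysates with little background should gain less. Comparing empty-vector spots with and without GTP shows how much background is removable.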